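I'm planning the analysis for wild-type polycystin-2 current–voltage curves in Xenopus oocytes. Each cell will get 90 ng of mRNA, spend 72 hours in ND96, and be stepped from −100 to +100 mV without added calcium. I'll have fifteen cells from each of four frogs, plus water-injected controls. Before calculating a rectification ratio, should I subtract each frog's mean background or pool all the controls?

Either subtraction assumes that the signal has arrived by the time you measure, and your waiting time is a convention established with readily expressed proteins. When a slow process is judged on a fast one's calendar, it reads as zero. Plant engineers meet this with the bioplastic PHB: leaves harvested when fluorescent reporters peak show no polymer, probably because it needs longer to accumulate, and sound constructs look like duds.

Your 72 hours is that early harvest. Subtraction would leave mostly noise, so you would get meaningless ratios or decide that the channel is silent.

At 90 ng, wild-type polycystin-2 gives no detectable current through days 3–5, but does give current on day 7. Gradual delivery to the surface is one possible reason. Move the recordings to day 7, treating that as a working time rather than an optimum, and inject spares to cover losses. Don't swap in the gain-of-function F604P to save days, as even its regulation differs: polycystin-1 can increase its rectification while reducing the wild type's. Check that 1:1 co-injection of dominant-negative D643K suppresses your current, then subtract each frog's own day-7 background.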